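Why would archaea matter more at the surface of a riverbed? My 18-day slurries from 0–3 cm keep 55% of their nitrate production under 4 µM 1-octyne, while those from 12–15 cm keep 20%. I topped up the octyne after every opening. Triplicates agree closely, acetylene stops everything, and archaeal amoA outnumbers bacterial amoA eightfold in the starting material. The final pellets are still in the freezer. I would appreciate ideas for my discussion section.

Your gradient may show how well octyne worked at each depth. Sediment bacteria can retain a large part of their activity, sometimes over half, even with top-ups. Tight triplicates and a clean acetylene control cannot exclude that, and abundant archaea may oxidize very little.

Run amoA qPCR for both groups on the final pellets from every treatment. If bacterial copies rose under octyne while nitrate accumulated, inhibition was incomplete, assuming their growth requires ammonia oxidation.

In that case, estimate the remaining bacterial activity, f, separately for each depth. Fit nitrate and gene counts from all treatments to a two-group Monod growth model with literature priors. Multiply the bacterial rate by f under octyne, set both rates to zero under acetylene, and integrate the control rates for the shares. Ignoring growth, the archaeal share is (R − f)/(1 − f), where R is your rate ratio. An f of 0.5 would turn your 55% into 10%.

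Evidence for this failure is indirect and its cause is untested, so try several doses at both depths. Meanwhile, write "octyne-resistant nitrification, which may include bacteria."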